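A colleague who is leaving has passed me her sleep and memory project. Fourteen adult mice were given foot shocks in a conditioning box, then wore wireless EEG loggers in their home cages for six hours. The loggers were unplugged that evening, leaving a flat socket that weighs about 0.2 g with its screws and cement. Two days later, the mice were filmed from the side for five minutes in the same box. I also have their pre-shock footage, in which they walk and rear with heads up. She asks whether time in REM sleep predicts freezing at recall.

Getting the software's stillness cutoff to match careful scoring by eye comes first, because errors that differ between animals could blur the correlation she wants. I will take a minute of recall footage from each mouse, have the files renamed, and mark every spell of a second or longer in which only breathing is visible. The sleep totals will stay closed until I finish.

The loggers did make me pause. When a mouse is tested under a heavy battery and transmitter, it can settle with its nose down and the device braced on a surface. Nobody can then say whether it is afraid or taking the weight off, and hand scores stop being a sound standard. These loggers, though, came off two days before recall. The mice were tested with just a tiny socket, which they carry with their heads up. I have no reason to pilot other hardware or request more animals, and I can carry on in the normal way.

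Next I will crop the image to the box and check that lighting and frame rate match across recordings. I will sweep the motion cutoff over the clips from seven mice, keep the value that best reproduces my marks, and try it on the other seven. If it misses small movements such as sniffing, I will adjust it and check on newly marked footage.

Then I will process all the files with that single setting and the same one-second minimum. Each recall score will be the time frozen divided by 300 seconds, expressed as a percentage. The pre-shock footage should give low values, with a clear increase at recall.

Finally, I will plot recall freezing against REM minutes, one point per mouse, and report the correlation with its confidence interval. With fourteen animals that interval will probably be wide, and I will describe any relationship as an association.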